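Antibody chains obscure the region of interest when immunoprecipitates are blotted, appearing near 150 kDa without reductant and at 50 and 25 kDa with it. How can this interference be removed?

The easiest fix is to blot with a primary antibody from a different species than the IP antibody, using a cross-adsorbed secondary. If you have only one antibody, conjugate some directly to HRP or biotin, which avoids the anti-IgG secondary altogether.

For reduced samples, a conformation-specific secondary such as TrueBlot or VeriBlot also works well. Boil in fresh reductant, because these recognize native IgG and may still detect the 150 kDa band on non-reducing gels. A light-chain-specific secondary clears the 50 kDa region, and an Fc-specific one clears 25 kDa, but both detect intact IgG.

For non-reducing gels, or when the IgG is heavy enough to distort the lane, keep it on the beads. Use covalently coupled antibody, or crosslink yours to protein A/G with 20 mM fresh DMP in 0.2 M borate, pH 9, for 30 minutes, then quench with ethanolamine. Prewash briefly with 0.1 M glycine, pH 2.5, to remove uncoupled antibody, and check that the beads still bind. Elute with the same glycine buffer and neutralize, adding any reductant only after removing the beads, since it releases uncrosslinked chains. For tagged proteins, peptide elution or nanobody beads are cleaner still.

Include an antibody-and-beads lane without lysate to identify any remaining antibody bands. Often, simply cutting the IP antibody to 1 µg helps considerably.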